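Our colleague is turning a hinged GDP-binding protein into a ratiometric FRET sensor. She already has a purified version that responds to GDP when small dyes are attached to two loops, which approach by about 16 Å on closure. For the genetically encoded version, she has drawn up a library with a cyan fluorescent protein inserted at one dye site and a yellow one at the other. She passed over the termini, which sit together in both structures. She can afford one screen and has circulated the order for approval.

I would change the order to terminal fusions. The dye result shows that these loops move and tolerate small labels. It does not show that they will accept two domains of about 27 kDa each, which may prevent folding or closure. Adjacent termini can yield more hits, probably because FRET also responds when tightly tethered fluorophores rotate.

She should keep the binding protein intact and place exchangeable donor and acceptor cassettes at its ends. Five donors and five acceptors, covering native and circularly permuted forms, give 25 pairs. She should build them all, since the structure will not identify the useful orientations.

Full spectra at low and high GDP will reveal clones whose donor and acceptor peaks reproducibly change in opposite directions. Brightness changes alone do not count. She can then vary each linker over three, five and seven residues, confirm reversibility by donor lifetime, and titrate GDP, GTP and mixtures, because fusion can alter selectivity.

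Direct comparisons of these architectures are scarce, so the loops remain her fallback if nothing responds.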